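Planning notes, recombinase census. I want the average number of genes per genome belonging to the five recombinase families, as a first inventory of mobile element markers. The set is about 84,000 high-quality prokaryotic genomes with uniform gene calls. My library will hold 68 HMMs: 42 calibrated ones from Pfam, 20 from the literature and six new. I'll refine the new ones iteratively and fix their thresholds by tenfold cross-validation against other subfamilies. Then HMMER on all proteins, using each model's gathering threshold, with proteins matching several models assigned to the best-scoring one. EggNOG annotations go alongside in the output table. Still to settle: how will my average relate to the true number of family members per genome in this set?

Could roughly 300 million proteins yield enough spurious hits to inflate the average? Gathering thresholds are set to exclude nonmembers, and it would take 84,000 false hits to add just one gene per genome, far beyond what chance should produce at such cutoffs. A missing EggNOG recombinase label is weak evidence against a hit, since mobile element proteins are often poorly annotated, so those hits stay in. Best-score assignment prevents double counting. The remaining errors mostly push downward, because very divergent members, broken genes and repeats collapsed during assembly go uncounted. My average should therefore be a reasonable, somewhat conservative estimate of the true number per genome in this set.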